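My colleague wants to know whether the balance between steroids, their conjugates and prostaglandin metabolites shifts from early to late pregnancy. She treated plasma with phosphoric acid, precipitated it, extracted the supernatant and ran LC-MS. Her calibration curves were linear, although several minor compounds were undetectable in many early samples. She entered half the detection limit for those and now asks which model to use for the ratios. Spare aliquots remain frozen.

Revisit the preparation before fitting anything. Bound hormones can be thrown away with precipitated protein, and phosphoric acid can depress recovery further. Some nondetects may therefore be preparation losses. Binding proteins also rise during pregnancy, so losses that the standards fail to track could imitate a trend. Linear calibration does not exclude this.

Reprocess early and late pools with proteinase K in place of acid. Add standards, then enzyme to 0.4 mg/mL and CaCl2 to 5 mM, and agitate for 15 minutes at 37 °C. For every 500 µL of plasma, follow with 250 µL of 0.1 M ZnSO4 and 500 µL of chilled methanol. Mix and centrifuge cold, dilute the supernatant to 25% methanol, and extract on HLB, eluting with acetonitrile.

Support for the change is still slim, so run her original preparation and an acid-free, undigested control alongside. Judge them by unnormalized endogenous areas and spike recovery. If digestion recovers more, rerun the spares. Then model log ratios against gestational age, accounting for repeat donors and treating remaining nondetects as censored.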